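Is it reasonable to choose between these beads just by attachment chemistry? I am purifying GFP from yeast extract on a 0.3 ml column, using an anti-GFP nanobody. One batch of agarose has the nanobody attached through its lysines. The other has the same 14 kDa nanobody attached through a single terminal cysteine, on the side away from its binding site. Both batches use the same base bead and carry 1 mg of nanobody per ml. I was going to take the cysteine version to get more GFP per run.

Check the number of ligand molecules per millilitre first, because capacity is that number multiplied by the targets each one binds. Yours match: 1 mg/ml of a 14 kDa protein is about 71 nmol/ml in either batch. So yes, take the cysteine version.

Orientation becomes a poor guide when it is achieved with a bulky fused anchor, such as a dextran-binding domain. Those resins can fill up with so few molecules that ordinary amine coupling captures more per millilitre. The extra mass also makes their loading look better in milligrams than it is in moles. Your nanobody has no such anchor, and its mass, support and loading are the same in both batches. The remaining difference is the fraction of usable binding sites, which should favour attachment away from the binding face.

I cannot tell you how large the gain will be, since some nanobodies tolerate lysine coupling well. Apply excess GFP for 30 minutes and subtract the GFP in the flow-through and washes from the input. Confirm that it elutes, then load about 80% of that capacity routinely.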